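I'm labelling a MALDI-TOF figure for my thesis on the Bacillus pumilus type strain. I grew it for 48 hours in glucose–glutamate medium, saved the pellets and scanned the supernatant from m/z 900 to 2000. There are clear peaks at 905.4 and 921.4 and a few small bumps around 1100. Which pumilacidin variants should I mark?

Mark none yet. Type strains sometimes show no signature lipopeptide even with its cluster present, and yours is one to be wary of. Your clear peaks fit sodium and potassium adducts of bacillibactin, a usual supernatant component. Rescan from 800 to look for its protonated ion at 883.4.

Pumilacidins mostly cling to cells, so extract your pellets with 50% acetonitrile containing 0.1% trifluoroacetic acid, treating an established producer identically. Name variants only if your strain gives a ladder around 1050–1150 that fragmentation supports. Otherwise, leave the bumps unassigned.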